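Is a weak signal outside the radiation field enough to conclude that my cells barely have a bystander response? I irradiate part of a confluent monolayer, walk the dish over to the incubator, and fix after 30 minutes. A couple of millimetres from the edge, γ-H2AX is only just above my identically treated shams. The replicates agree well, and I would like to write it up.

That conclusion could blame the cells for a weak response that your handling helped produce. Walking a dish to the incubator can lower distant damage, and replicates that all take the same walk will share the bias.

The likely explanation is a relay. Responding cells release ATP and other messengers, which collect just above the monolayer and prompt neighbours to do likewise. Stirring that layer seems to cost more through dilution than it gains through delivery. Identically treated shams cannot reveal this, as radiation started no relay in them.

Set up four groups: irradiated and sham dishes left in place, and irradiated and sham dishes carried as usual. Keep all of them warm, leave the medium alone, and fix at 30 minutes. In a distance band chosen beforehand, subtract each sham's percentage of positive nuclei from its irradiated partner's. The stationary excess minus the carried excess is your handling bias.

This effect is not well established across cell types, so borrow no correction factor. If you publish without checking, call the response a probable underestimate.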